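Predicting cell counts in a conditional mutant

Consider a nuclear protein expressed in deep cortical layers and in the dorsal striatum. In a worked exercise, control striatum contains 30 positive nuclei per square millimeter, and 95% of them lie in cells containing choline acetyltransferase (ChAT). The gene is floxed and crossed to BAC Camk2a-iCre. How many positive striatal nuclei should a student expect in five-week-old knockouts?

Such counts arise from two things: which cells express the gene, and which have ever made enough Cre to delete it. Excision is permanent, so transient or ectopic Cre activity counts too.

The tempting answer is 30, because Camk2a drivers are associated with projection neurons. Yet this line also recombines in approximately 80% of striatal cholinergic interneurons, whose rarity makes their labeling easy to overlook.

Multiply control density by 1 − f × r, where f is the cholinergic fraction of positive cells and r is the recombined fraction of cholinergic cells. Here, 30 × (1 − 0.95 × 0.8) gives about seven nuclei per square millimeter, assuming that residual protein is gone and noncholinergic cells retain expression.

In practice, measure r by staining a reporter cross for ChAT, since the evidence for 0.8 is slim and does not extend to other Camk2a lines. Then count matched knockout and Cre-negative sections, as the gene may be deleted more or less efficiently than the reporter. Count ChAT cells as well. If their density holds steady, the neurons have lost the protein and survived.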